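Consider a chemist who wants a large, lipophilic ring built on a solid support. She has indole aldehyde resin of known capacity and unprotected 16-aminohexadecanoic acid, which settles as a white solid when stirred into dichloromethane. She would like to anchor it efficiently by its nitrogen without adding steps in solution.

The undissolved solid is the telling detail, since this zwitterion needs a different medium. Dissolve 20 equivalents in acetic acid, then condense with the resin in 3:2 acetic acid/methanol for 18 hours at 37 °C. Crucially, include 3 Å molecular sieves at about 33 times the resin's mass. They roughly triple the loading relative to trimethyl orthoformate, the seemingly natural partner for acid. Evidence across chain lengths is sparse, so try both on small portions. Separate the sieves, then reduce at room temperature for 18 hours with 30 equivalents of NaBH3CN, venting hydrogen and any HCN into a hood.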